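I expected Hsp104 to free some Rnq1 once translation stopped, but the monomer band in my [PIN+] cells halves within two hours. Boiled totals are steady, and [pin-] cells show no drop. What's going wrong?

Probably nothing is wrong. Cycloheximide or any other translation block stops the supply of Rnq1, but existing monomer keeps joining [PIN+] aggregates. Hsp104 mainly fragments these into more growing ends, so capture can easily outrun release. Steady totals and the stable [pin-] band argue against degradation.

To look for release hidden beneath that drop:

1. Repeat with and without 3 to 5 mM guanidine hydrochloride, added 30 minutes beforehand to inhibit Hsp104.
2. Sample at 0, 30, 60 and 120 minutes, measuring unboiled monomer against boiled total.
3. Run SDD-AGE to check that the signal remains in polymers.

A faster drop with guanidine supports Hsp104-dependent release. A slower one suggests that Hsp104 mostly helps capture by making ends. If the curves match, release is probably too small to measure this way.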